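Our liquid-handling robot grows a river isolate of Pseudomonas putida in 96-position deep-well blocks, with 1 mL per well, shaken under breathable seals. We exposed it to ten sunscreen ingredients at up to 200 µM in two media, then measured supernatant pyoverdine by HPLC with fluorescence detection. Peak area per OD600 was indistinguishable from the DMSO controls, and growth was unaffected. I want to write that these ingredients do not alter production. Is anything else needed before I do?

Yes, you need to repeat the exposure in well-aerated flasks. HPLC measures precisely what the cells made, but all your cells grew in deep, narrow wells. Pyoverdine output depends partly on oxygen, and if the controls were already restricted, an inhibitor might have little visible effect. Both media would share the problem, and even the loss of more than half the production in a flask could go unnoticed.

1. Put 5 mL of one of your two media into 50 mL Erlenmeyer flasks and shake at about 180 rpm. Keep to this one-tenth fill, since changing the culture conditions is the essential step.
2. Test all ten ingredients at 200 µM, provided growth stays normal. Your existing results offer no basis for a shortlist.
3. Run blocks at the same time with the same inoculum, medium, DMSO level and temperature. Give each format its own DMSO controls and at least three biological replicates.
4. Follow growth curves and harvest at comparable phases, because flasks may run ahead.
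5. Measure supernatant fluorescence as before, correct it with ingredient-only blanks, and divide by culture density. Blank the OD600 too, as undissolved material scatters light.
6. Within each format, calculate R = normalized treated signal / normalized control signal, with a confidence interval. Percent reduction is 100 × (1 − R).
7. Compare R across formats, then compare the controls. Lower control output in blocks suggests that they limit production.

If both intervals exclude a meaningful change, report no substantial effect and state the conditions. If the formats disagree, present both and obtain dose responses in the responsive one. Without flasks, confine your sentence to deep-well cultures.

Support for this vessel effect is thin, and your isolate may not show it. Mixing, dispersal or sorption to plastic could also explain a difference. Before crediting oxygen, vary the fill in identical flasks and ideally measure dissolved oxygen.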